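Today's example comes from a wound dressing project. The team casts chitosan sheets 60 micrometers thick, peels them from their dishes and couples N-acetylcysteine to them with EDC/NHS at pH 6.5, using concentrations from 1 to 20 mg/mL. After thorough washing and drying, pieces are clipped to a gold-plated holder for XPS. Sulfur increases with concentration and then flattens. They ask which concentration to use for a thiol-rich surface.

Take the lowest concentration that reaches the sulfur plateau. The ordinary reading of this curve is sound: more reagent gives more grafting until the reaction stops benefiting from it.

You may remember that rising sulfur sometimes signals damage. That concern belongs to chitosan layers around 10–20 nm thick that are adsorbed on gold during coupling. There, excess thiol appears to bind the metal and dislodge the polymer, so you must check thickness and gold signal before trusting sulfur.

But look at what went into this reaction. These sheets are thousands of times thicker, and they support themselves. They met gold only after washing and drying, when someone mounted them for analysis. There was never an attachment to metal for the thiol to undo.

So proceed normally. Multiply total sulfur by the fraction of the S 2p area near 164 eV, which counts thiol and disulfide while leaving out oxidized sulfur. Compare with a sheet exposed to thiol without EDC/NHS to allow for retained reagent. Plot the result against concentration, and choose the point where it stops improving.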